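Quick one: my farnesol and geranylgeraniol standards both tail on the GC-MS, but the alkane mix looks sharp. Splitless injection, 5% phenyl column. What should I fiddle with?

Start with a fresh deactivated liner. Tailing alcohols alongside sharp alkanes point to active sites grabbing the hydroxyl group, and the long residence time in a splitless inlet makes that worse. The alkanes largely clear you of dead volume or a badly installed column.

Work through these in order, reinjecting the same standard after each so you can see what helped:

1. Replace the liner and septum. Use a deactivated single taper liner, with no wool or only factory deactivated wool, and change the inlet seal if it looks dirty.
2. Trim 20 to 50 cm from the inlet end of the column, where residue builds up and exposes active sites. Expect slightly earlier retention times.
3. Check your temperatures. About 250 °C suits the inlet, since much hotter can dehydrate these allylic alcohols and give extra, earlier peaks. Keep the transfer line near 280 °C and the source at 230 to 250 °C. Suspect a cold spot if geranylgeraniol is much worse and alkanes eluting near it also broaden.
4. Shorten the time in the inlet with a pulsed splitless injection, around 25 psi for 0.75 minutes, then open the purge.

For a quick way to locate the trouble, inject a tenfold stronger standard at a 10:1 split. A much better shape implicates the inlet, while unchanged tailing points towards the column. Also check that your farnesol is a single isomer, because partly resolved isomers can pass for a tail.

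If tailing persists, or you need to quantify low levels, make the TMS ethers. Dry an aliquot gently, add 50 µL each of pyridine and BSTFA with 1% TMCS, and heat at 60 °C for 30 minutes. Keep water and alcoholic solvents out, treat samples and standards alike, and update your SIM ions and retention windows. If you must run them underivatised and trimming has not helped, it is probably time for a new, highly inert column.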